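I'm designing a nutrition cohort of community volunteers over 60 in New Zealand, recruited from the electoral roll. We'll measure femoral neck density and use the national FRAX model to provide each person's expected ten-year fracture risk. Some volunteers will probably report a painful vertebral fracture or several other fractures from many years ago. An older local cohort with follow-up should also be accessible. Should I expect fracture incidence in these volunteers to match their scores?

The usual first move is to enter prior fracture and treat the mean score as expected incidence. That could run low here. In Manitoba adults referred for scans, Canadian FRAX underestimates risk after fractures more than two years old, probably because it ignores their site and number. There, major osteoporotic probability needs multiplying by 1.3 after clinical vertebral or multiple fractures, and hip probability by 1.7 after multiple fractures. Hip fracture itself needs no factor.

Those numbers may not transfer to unreferred volunteers or your national model, so test calibration in the older cohort. Set aside people with a fracture in the two years before baseline. Split the rest into no fracture, hip, vertebral, another single fracture and multiple fractures. For each group and outcome, divide observed ten-year incidence, with death as a competing risk, by mean FRAX probability.

If the ratios are near one, keep the scores. If all are similarly raised, recalibrate generally. If only the vertebral and multiple groups are raised, use local multipliers for those histories.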